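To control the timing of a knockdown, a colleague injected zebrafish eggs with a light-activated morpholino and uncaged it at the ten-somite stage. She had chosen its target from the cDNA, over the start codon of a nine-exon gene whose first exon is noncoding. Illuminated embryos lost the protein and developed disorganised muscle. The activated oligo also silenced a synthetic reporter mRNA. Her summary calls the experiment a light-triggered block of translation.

An intronless reporter cannot reveal altered splicing, so that description is premature. Map the target onto genomic DNA. Binding inside an internal exon can cause skipping, even at the start codon. Straddling a junction can cause intron retention with only about 12 consecutive bases paired, though evidence for this is limited. Run RT-PCR from the flanking exons on illuminated embryos at the working dose, using DNase-treated RNA, control siblings and reactions lacking reverse transcriptase. Sequence any shorter or longer products, and quantify the loss of normal message.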